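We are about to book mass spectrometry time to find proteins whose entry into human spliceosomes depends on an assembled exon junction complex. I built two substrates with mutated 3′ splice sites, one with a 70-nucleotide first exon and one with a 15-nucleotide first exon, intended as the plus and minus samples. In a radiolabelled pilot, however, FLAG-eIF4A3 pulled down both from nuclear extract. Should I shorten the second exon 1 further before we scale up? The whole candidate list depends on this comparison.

Keep your constructs for now. A 15-nucleotide exon already lacks the deposition site, which lies 20–24 nucleotides before the junction. Under mild conditions eIF4A3 recovers such stalled RNA anyway, probably through spliceosomal proteins, so further trimming is unlikely to help.

You can validate the pair with 1% Empigen BB. This detergent releases eIF4A3 that has only been recruited, whereas eIF4A3 closed around RNA and secured by MAGOH–Y14 stays put. No crosslink is required, and the complex remains intact enough for Y14 to retrieve RNA through its partners.

1. Label both mutants, their counterparts with working splice sites, and an intronless RNA.
2. Supplement the nuclear extract with mammalian cell extract containing FLAG-eIF4A3, FLAG-Y14 or the tag alone, then splice for about two hours. The order matters because assembled complexes scarcely exchange these subunits.
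3. Immunoprecipitate half of each reaction in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate.
4. Treat the remainder identically, but include 1% Empigen from binding through the final wash.
5. Release the RNA with proteinase K, extract it and run it alongside 12% of input. Each species has a recovery of [(pulldown − tag-only)/input] × 0.12.

Book the instrument if both baits retain the stalled long-exon RNA in either buffer and the stalled short-exon RNA comes down only with eIF4A3 without Empigen. Long-exon spliced mRNA is your positive control. Short-exon mRNA and intronless RNA should be close to background throughout.

Compare the halves to establish your own yield, since the evidence for resistance is qualitative and limited to one substrate family. Use Empigen for this validation only, because it could strip the partners you hope to identify from the preparative samples. Even BTZ and UPf3b would need their own resistance tests. Finally, expect that eIF4A3 peptides may appear in your minus sample without implying deposition.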